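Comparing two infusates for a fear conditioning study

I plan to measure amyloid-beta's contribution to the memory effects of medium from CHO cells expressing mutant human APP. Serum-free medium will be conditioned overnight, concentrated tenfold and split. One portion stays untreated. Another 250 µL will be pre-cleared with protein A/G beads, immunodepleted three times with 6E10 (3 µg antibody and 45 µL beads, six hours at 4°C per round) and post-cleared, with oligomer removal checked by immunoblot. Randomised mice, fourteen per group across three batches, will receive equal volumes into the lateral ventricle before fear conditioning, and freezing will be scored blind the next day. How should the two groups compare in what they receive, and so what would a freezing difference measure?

The comparison isolates amyloid-beta only if everything else is equal between the infusates. However, 6E10 recognises roughly residues 3 to 8 of amyloid-beta, and alpha-secretase cuts after residue 16. Secreted APP-alpha (sAPPα) therefore carries the epitope, and these cells release it abundantly.

Nine micrograms of antibody provides about 120 pmol of binding sites. At a rough 1 to 5 µg/mL before concentration, the sample would contain 25 to 125 pmol of sAPPα, so much or most could be removed. Because sAPPα influences synaptic plasticity and memory at low concentrations, this loss could matter. An oligomer blot alone would not establish its extent.

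Handling also fails to cancel. Only the depleted portion undergoes five bead exposures and at least eighteen hours of mixing, with attendant adsorption and dilution. This is probably the smaller difference, but equal infusion volumes do not correct it.

The untreated group will thus receive amyloid-beta, sAPPα and other epitope-bearing fragments, while the depleted group receives less of all of them. A freezing difference would measure their combined removal plus processing. Since sAPPα tends to support memory, its loss could mask an amyloid-beta deficit. The comparator should be mock-depleted with isotype IgG, and both infusates blotted for sAPPα. Attribution to amyloid-beta requires depletion with antibodies specific for its 40 and 42 C-termini, with oligomer removal confirmed, or restoration of sAPPα to matched levels.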